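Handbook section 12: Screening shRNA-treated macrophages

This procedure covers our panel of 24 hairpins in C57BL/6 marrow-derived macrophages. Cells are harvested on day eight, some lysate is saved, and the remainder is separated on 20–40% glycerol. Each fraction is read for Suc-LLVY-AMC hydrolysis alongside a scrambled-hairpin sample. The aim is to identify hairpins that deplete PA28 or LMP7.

1. Process wild-type cells and knockouts of each protein first. Results vary between laboratories, so check how our preparation responds.
2. Immunoblot all saved lysates for PA28β, because hydrolysis may barely move when PA28α/β disappears.
3. Probe the same lysates for LMP7. Its absence has been linked to lower, unchanged and higher activity, and nobody knows why.
4. Score depletion from band intensity, with thresholds based on control separation and replicate variation. Never reject a hairpin for having a normal peak, since either protein could still be missing.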